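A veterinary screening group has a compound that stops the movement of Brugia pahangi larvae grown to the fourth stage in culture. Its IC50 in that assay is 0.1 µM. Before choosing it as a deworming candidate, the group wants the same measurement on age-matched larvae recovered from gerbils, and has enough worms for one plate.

Paralysis reflects both the drug and the worm's condition. Culture can leave larvae moving yet stunted, and host-reared heartworms can need a hundredfold more drug. If Brugia behaves similarly, the IC50 becomes 10 µM. With the immotile fraction given by dose/(IC50 + dose), a conventional 1 µM ceiling would stop under a tenth of the worms. Therefore test vehicle, 0.1, 1, 10, 30 and 100 µM, as solubility allows. The heartworm evidence is thin and may not transfer, so run cultured larvae alongside and measure the shift itself.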